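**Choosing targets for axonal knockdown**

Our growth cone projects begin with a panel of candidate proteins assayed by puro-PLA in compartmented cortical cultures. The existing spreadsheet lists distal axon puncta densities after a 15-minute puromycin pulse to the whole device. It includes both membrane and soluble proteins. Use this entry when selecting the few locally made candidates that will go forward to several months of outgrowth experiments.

1. **Retest candidates with puromycin on the axonal side only.** Whole-device labelling may promote proteins exported from somata, since somatic labelling can generate puncta across 750-µm grooves during this pulse. Underfill the treated side to oppose leakage, and fix without delay.
2. **Photograph the somata.** Reject devices with more than trace labelling, because isolation has failed.
3. **Reverse the labelling in sister devices.** Somatic puncta show that the pulse worked, while axonal puncta reveal crossover. Do this for every candidate, because the effect is poorly characterised and may differ between proteins.
4. **Include axons pretreated with a translation inhibitor.** These define background.
5. **Score puncta per tubulin area at equal distances.** This makes axonal labelling (A), somatic labelling (S) and background (B) comparable. Record (S − B)/(A − B), and retry high-ratio candidates with a briefer pulse. Never subtract S from A, whose somata were unlabelled.
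6. **Advance candidates whose A reproducibly exceeds B.** Favour those where A also exceeds S, and confirm that a day of axonal siRNA lowers the signal, so that outgrowth work starts from a specific result.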